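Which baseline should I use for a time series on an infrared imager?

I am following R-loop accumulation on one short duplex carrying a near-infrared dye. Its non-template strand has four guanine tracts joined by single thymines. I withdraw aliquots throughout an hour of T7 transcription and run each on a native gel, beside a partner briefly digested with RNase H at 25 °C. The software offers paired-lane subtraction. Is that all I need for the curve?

Leave paired-lane subtraction off. Your displaced strand can fold into a tight G-quadruplex, and the R-loop containing it may be only partly digested. This faster-migrating species appears first, while a slower, usually more digestible one builds up later. Subtraction could therefore lower your curve and change its shape.

For every undigested aliquot, excite the dye directly and plot 100 times the summed intensity of the two shifts over the lane's entire DNA intensity. Plot the individual species as well.

Use a late time point to check their identity. Swapping GTP for ITP plus GMP weakens the hybrid and should erase both shifts. With 7-deaza-GTP plus GMP, only the upper should go. For a quadruplex-only reference, cool your DNA from 95 °C at 1 °C per minute in 100 mM KCl with 40% PEG-200. Withhold any band that matches it or persists with ITP.

There is no universal correction factor, and published findings on resistance vary. Compare several digestion times at 25 and 37 °C beside that reference, since warmer, longer treatment may clear the R-loops entirely.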